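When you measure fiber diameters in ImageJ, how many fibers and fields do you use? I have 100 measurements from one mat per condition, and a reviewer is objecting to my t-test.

A good working standard is about 100 fibers per mat, spread over five to ten fields, on at least three independently spun mats per condition. Your fiber count is fine, but the reviewer is probably objecting to pseudoreplication, and rightly so. Fibers from one mat share the same solution, humidity and run, so you have n = 1 per condition. Your t-test can't separate the effect of the condition from ordinary variation between runs, and measuring more fibers won't fix that.

The best fix is to spin at least two more mats per condition from fresh solutions, ideally running every condition on each day in random order. Calculate each mat's mean diameter and compare those means with Welch's t-test, or a paired test if all runs were paired by day. Use ANOVA for more than two conditions. A mixed model with mat as a random effect also works, but still needs replicate mats. Three mats will only detect fairly large differences, so aim for five or six if yours is subtle, with 50 fibers each to save time.

Choose fields at preset positions across the mat, and use a consistent magnification that makes the fibers at least ten pixels wide. To avoid favoring the clearest ones, overlay a grid and measure the fiber nearest each intersection, once each and perpendicular to its axis. Hide the condition labels if you can. Plot individual fibers faintly, with the mat means on top.

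If you can't spin more, check for offcuts or SEM images from earlier runs under the same conditions. Otherwise, drop the p-value, show the distributions with mean and SD (or median and interquartile range if skewed), and soften the claim. You could reply, "We agree that fibers within a mat are not independent replicates. We have removed the test and now report diameters descriptively for one mat per condition." That is often enough when diameter is only supporting characterization.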